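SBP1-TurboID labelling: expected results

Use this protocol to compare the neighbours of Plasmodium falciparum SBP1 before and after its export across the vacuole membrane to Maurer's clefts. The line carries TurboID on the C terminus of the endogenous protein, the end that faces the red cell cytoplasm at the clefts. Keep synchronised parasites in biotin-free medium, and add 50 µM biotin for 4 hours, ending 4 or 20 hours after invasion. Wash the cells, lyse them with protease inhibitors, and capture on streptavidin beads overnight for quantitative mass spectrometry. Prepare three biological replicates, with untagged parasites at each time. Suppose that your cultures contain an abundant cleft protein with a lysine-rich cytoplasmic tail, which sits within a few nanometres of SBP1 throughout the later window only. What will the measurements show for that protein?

TurboID releases reactive biotinyl-AMP, which labels accessible lysines within roughly 10 nm. A lysine-rich tail a few nanometres away, on the same side of the cleft membrane, is an excellent target. The red cell cytoplasm supplies ATP, and four hours in 50 µM biotin is ample for an enzyme that labels within minutes.

SBP1 must unfold to cross the vacuole membrane, so consider whether the ligase will still work afterwards. Any inactivity during passage is brief and could only affect contacts made at that moment. To lose this cleft neighbour, nearly all the exported ligase would have to remain misfolded. That is unlikely, because fused domains such as GFP and luciferase routinely regain activity after export, and the 16 to 20 hour window samples SBP1 that has accumulated at the clefts. Even partial recovery would label an abundant protein held this close.

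In the early window, the protein is not beside SBP1 and should receive little or no label. Each time point is a separate pulse, and biotin-free growth keeps labelling outside the pulses low. The untagged parasites define nonspecific bead binding at each stage, including any rise caused by greater abundance of the protein.

Expect the protein to be strongly enriched over the untagged control at 20 hours in all three replicates, and absent or near background at 4 hours. It will score as a neighbour of SBP1 specific to the later, cleft stage.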